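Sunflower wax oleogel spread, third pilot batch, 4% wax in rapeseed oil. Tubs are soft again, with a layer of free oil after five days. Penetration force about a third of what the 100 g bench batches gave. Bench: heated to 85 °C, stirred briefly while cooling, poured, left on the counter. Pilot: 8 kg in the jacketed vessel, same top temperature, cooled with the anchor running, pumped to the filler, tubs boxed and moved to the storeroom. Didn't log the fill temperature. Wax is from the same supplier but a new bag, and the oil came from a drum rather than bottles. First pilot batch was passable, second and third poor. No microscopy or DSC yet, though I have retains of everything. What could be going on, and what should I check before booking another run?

My best bet is that you're shearing the gel as it sets. At 4%, sunflower wax starts crystallising at roughly 60 °C, and a network broken by the anchor or pump below that recovers poorly and leaks oil. Varying fill temperature could also explain the passable first batch. Slow cooling in boxes comes next, as it gives coarser crystals, followed by the new wax or oil.

Three bench checks should separate these:

- Remelt a whole poor tub, free oil included, to 85 °C and set it the bench way. If it firms up, the process is responsible.
- Split a fresh batch three ways: pour two at 75 °C, insulating one, and stir the third down to 45 °C before pouring. This distinguishes slow cooling from shear.
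- If the remelt stays soft, cross old and new wax with bottled and drum oil. If all four set, suspect underdosing or wax left on the vessel wall.

Compare penetration and free oil at one and five days, at the same temperature.

For the next pilot, fill at 70 to 75 °C through preheated lines, keep the jacket above 65 °C, and log the first and last tubs' temperatures. Let them set undisturbed and spaced apart before boxing. If the new wax proves weaker, try 4.5 to 5% on the bench.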